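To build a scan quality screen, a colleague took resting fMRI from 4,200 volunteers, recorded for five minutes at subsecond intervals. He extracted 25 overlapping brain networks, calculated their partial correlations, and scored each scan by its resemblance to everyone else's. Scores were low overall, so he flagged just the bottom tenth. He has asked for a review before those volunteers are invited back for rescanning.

Hold the invitations, because good scans can disagree at this dimensionality. Each broad network gets one time course for several distinct signals, and the resulting spurious edges may be driving his ranking.

He should run stochastic PROFUMO at 100 and 150 modes beside a 25-mode reference. The large networks should persist while overlapping subcomponents appear, making connectivity sparser and considerably more uniform across volunteers, even in short recordings.

The essential check is how many non-empty, non-artefactual modes remain in group and individual maps. Classic PROFUMO may retain just 40 or so. Upgrading may not cure that alone, so he should also smooth evenly to about 5 mm FWHM and omit per-subject SVD reduction.

He can then rescore using all valid modes, with Tikhonov partial correlations at 0.01, Fisher transformation, and correlation of upper triangles. Cross-validated age prediction can decide between fits.

This use as a quality screen needs its own validation, since a noisy scan pulled toward the group prior could look reassuringly typical. He should repeat the scoring with time courses regressed without that prior and confirm that half-scans identify their owners.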